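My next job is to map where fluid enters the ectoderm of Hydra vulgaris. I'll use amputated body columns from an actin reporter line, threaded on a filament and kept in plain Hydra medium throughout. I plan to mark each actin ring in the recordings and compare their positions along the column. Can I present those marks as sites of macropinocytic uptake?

These rings appear when actin gathers around the rim of a macropinocytic cup, which then closes around some of the surrounding medium. I am therefore marking an intermediate, and I should think about whether it leads to uptake in my preparation.

I would worry if I were giving intact animals gadolinium chloride. That treatment can produce many more cups with no detectable increase in vesicles labeled by a short pH-sensitive dextran pulse. It is unresolved whether those cups fail or their vesicles go unseen, and I would need to measure cargo before claiming more uptake.

My columns, though, are threaded and sit in plain medium. Cups are already frequent in this preparation, and they engulf dextran as they close. The link I need between a ring and fluid entry is established for exactly this material. I also want locations, so I won't be converting a snapshot into a rate.

I'll mark each ring once, record its position along the column, and present the map as sites of fluid uptake.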